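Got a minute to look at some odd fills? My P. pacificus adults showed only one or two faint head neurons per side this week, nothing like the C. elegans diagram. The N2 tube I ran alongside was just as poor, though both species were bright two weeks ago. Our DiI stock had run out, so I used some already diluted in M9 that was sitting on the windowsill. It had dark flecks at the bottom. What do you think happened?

Your dye almost certainly went bad. DiI is barely soluble in water and comes out of M9 on standing, which explains the flecks, and daylight will have bleached some of the rest. With N2 failing too, there's little reason to suspect your worms.

Discard that tube and repeat with new dye:

1. Dissolve DiI at 2 mg/mL in dimethylformamide. Store small aliquots wrapped in foil at -20°C.
2. Wash well-fed young adults off their plates and rinse two or three times in M9, since bacteria soak up dye.
3. Dilute the stock about 1:200 in M9 just before use, and add 200 to 500 µL to each worm pellet.
4. Rock in the dark for two to three hours at room temperature.
5. Wash twice, then let the worms crawl on a seeded plate for 30 to 60 minutes to clear dye from the gut.
6. Image with a rhodamine filter set, using your settings from two weeks ago.

Run N2 alongside again. You should see six amphid pairs in the head and two phasmid pairs in the tail, and if those return, you have your answer. If both species are still dim, check the lamp and filters with a red sample you know is bright. If only P. pacificus is weak, try a 1:100 dilution for the full three hours.

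While you wait for new DiI, borrow a few microliters of concentrated stock, or use DiO with a GFP filter set. In P. pacificus, DiO normally fills only two pairs, ADL and ASJ, so don't mistake that for another failure. Resuspending the flecks won't give you a dependable fill.

Once staining is back, judge P. pacificus against your own earlier images, because its pattern isn't identical to the C. elegans diagram. I'd also repeat anything you scored with the windowsill batch, since those animals could falsely appear defective in dye filling.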